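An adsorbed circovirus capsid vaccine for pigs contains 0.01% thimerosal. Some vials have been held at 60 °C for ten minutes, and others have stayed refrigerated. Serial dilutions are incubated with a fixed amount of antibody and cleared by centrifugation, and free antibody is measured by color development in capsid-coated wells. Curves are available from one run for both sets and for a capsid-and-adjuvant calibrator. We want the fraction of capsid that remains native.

At nominal concentration x, unheated vaccine gives OD = B + (T − B)/(1 + (x/C)^s), with plateaus T and B, midpoint C and slope s. If heating leaves fraction f, x becomes fx, so the midpoint becomes C/f. Hence f = unheated midpoint/heated midpoint.

This requires everything else to stay constant. However, thimerosal survives clearing and can lower T and change s, possibly through damage to coating or antibody. Borrowing the calibrator's parameters could therefore inflate f. Take T, B and s from the refrigerated thimerosal vials, fit only the heated midpoint, and check the residuals.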